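Leaf fluorescence testing is meant to tell breeders which cereals will survive winter. Leaves are frozen, thawed and measured under a flash of light. Those gathered after weeks of frost give better predictions than newly hardened ones, possibly because frost brings their membranes into line with the hardiness of the whole plant.

In cell biology, azide is used to ask whether movement inside yeast needs energy. One dose slows particles strongly when added straight to a culture, but only modestly after a sugar-free wash, probably because the cells acidify less. In each case, a uniform test gives answers that depend on what came before it.

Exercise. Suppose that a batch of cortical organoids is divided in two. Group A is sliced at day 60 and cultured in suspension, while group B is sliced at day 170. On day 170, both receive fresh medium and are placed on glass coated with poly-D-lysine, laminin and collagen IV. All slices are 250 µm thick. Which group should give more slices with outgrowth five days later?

Solution. The groups share an age and an assay, but have lived differently, and states built up over weeks do not vanish with a medium change. Life as a floating slice corresponds to the frost or the wash, and the coverslip to the test.

The parallels warn of a difference without giving its direction. Group A should have less necrosis, which makes it the tempting answer. However, long-floated slices can fail to attach to coated glass, so expect B to do better. The evidence is qualitative, and healing of the cut face is an untested explanation. It would be wrong to infer that A's neurons cannot grow.

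For outgrowth, follow B. Leave organoids whole until plating day, section them, and plate after only 1–3 hours of recovery. Keep slices with healthy rims even if their centres are dead, since the core tends to fall out and the ring attaches and sprouts.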